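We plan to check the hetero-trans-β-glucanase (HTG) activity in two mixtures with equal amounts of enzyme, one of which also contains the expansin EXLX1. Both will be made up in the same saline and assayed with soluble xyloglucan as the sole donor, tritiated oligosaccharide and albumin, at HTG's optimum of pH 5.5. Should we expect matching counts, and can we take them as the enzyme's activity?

Unequal salt would be most people's concern, but your shared saline takes care of it. What catches my eye is a helper protein being present at the enzyme's favourite pH, since that setting needn't reveal what the helper can do. On cellulose, EXLX1's stimulation is inexplicably insignificant at pH 5.5, though strong at 4.5. There, matching counts would conceal a real ability, and you would choose the pH by comparing tubes with and without expansin.

That stimulation requires the insoluble substrate, however, and disappears when soluble xyloglucan replaces it. Your reaction has no boost for the pH to conceal.

Expect the mixtures to agree within their scatter, and read the counts as HTG activity. Go ahead at pH 5.5 in triplicate, with your usual albumin, staying within the linear range and subtracting inactive-enzyme blanks.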